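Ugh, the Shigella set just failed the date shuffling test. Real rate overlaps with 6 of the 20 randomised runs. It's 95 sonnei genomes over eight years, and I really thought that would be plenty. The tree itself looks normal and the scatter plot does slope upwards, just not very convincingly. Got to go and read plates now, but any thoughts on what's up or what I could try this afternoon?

My best bet is that the signal is real but weak, with eight years of change swamped by much older differences between lineages. Sonnei gains only around three or four SNPs per genome per year, so the time span matters more than the number of genomes. With 6 of 20 overlapping, I wouldn't report dates from this run yet.

This afternoon, open the tree in TempEst, choose the best-fitting root and compare the points by genotype. Then work through these:

- If lineages form separate clouds or bands, analyse the largest well-sampled clade alone. Thin any big outbreak clusters to a few isolates each, keeping the earliest and latest.
- If a few branches are too long, check for SNPs from recombination or poor mapping. Exclude plasmids, mask prophages and insertion sequences, and run Gubbins on the full chromosome alignment rather than SNPs alone.
- If individual points sit far off the line, check their coverage, mixed calls and original collection dates. Remove them only for an identifiable problem.
- If the scatter is diffuse throughout, you probably need a longer window. Adding 30 to 50 older, reliably dated public genomes from the same lineage, through the same pipeline, is the likeliest fix. EnteroBase is a good place to look.

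If you used BEAST, also check that the shuffled runs converged, with effective sample sizes above 200, since poor mixing makes their intervals unreliable. Screen your changes quickly in BactDating or LSD2 with root search on, since the regression rooting in TempEst and TreeTime can misplace the root. Then repeat the full test overnight on the best-justified set. Shuffle by cluster if close relatives share dates.

If it still fails, use a published sonnei rate as an informative prior, roughly 6 × 10⁻⁷ substitutions per site per year, with generous uncertainty and constant sites accounted for. That is a defensible analysis, provided you say that the dates depend on the external rate.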